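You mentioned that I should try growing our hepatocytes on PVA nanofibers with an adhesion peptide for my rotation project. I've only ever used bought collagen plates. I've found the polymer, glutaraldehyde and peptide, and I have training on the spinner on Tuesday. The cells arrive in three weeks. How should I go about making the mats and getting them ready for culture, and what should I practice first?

Spin plain PVA, crosslink it, then attach the peptide, since blended peptide tends to wash out without further treatment. Practice making mats that survive a week in medium first.

Dissolve PVA at 10% in water at 90°C for about three hours, the day before training. Start around 18 kV, 0.5 mL/hour and 15 cm, collecting on coverslips. If you get beads, raise the concentration. Crosslink overnight in a sealed chamber in the fume hood, beside separate dishes of 25% glutaraldehyde and concentrated HCl. Air out, quench in 0.1 M glycine and wash thoroughly, because leftover aldehyde kills hepatocytes.

In week two, couple the peptide, which needs a free amine. Order carbonyldiimidazole and anhydrous acetone now. Exchange the mats into dry acetone, activate at about 20 mg/mL for an hour, rinse, then add 0.2 mg/mL peptide in pH 8.5 bicarbonate overnight or longer. Wash, disinfect in 70% ethanol for 30 minutes, rinse in sterile PBS and soak overnight in medium.

If you can get poly(acrylic acid), you may be able to skip coupling. Spin 10% PVA with 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL peptide, and cure in HCl vapor for two minutes. Soak directly in 1 M NaOH (corrosive) for 12 hours to retain the peptide, and only then quench and wash with medium until its pH holds. The peptide must tolerate alkali, and retention over weeks is uncertain, so check attachment over your planned culture period.

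Rehearse in week three with HepG2 or another spare line, holding the mats down with rings. Then seed your hepatocytes at your usual density, alongside plain PVA and your collagen plates, which will tell you whether any failure lies with the cells or the mats. Expect rounder cells than on collagen. If rehearsal attachment is poor, couple collagen as a backup.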